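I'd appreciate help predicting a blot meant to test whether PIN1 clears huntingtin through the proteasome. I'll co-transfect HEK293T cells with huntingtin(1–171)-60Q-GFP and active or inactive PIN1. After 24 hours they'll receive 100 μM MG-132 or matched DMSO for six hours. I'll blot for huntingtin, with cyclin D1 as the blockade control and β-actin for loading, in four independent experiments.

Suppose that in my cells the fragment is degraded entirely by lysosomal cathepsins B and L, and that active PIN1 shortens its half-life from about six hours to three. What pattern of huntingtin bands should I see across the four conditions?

Using MG-132 as a proteasome test relies on the substrate having no other route of destruction that the drug blocks. That holds well for short-lived, ubiquitinated proteins such as cyclin D1, but it fails for this fragment. MG-132 is a cell-permeant peptide aldehyde that also potently inhibits cysteine proteases, including cathepsins B and L. For the bands to remain unchanged, those enzymes would have to stay largely active at 100 µM, far above the concentrations that inhibit them. Substantial or near-complete blockade is much more likely. Cyclin D1 will accumulate, confirming proteasome inhibition while revealing nothing about selectivity.

The size of the response depends on six hours of continued synthesis. Taking the inactive PIN1 and DMSO level as 1, and assuming approximate steady state, halving the half-life gives 0.5 with active PIN1. A six-hour half-life implies synthesis of about 0.12 units per hour, so complete blockade adds about 0.7 units in either condition. Drug-induced stress could slow translation and reduce that gain, but it would have to stop synthesis almost immediately to abolish it.

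The expected bands are therefore roughly 1.0 for inactive PIN1 with DMSO, 0.5 for active PIN1 with DMSO, 1.7 for inactive PIN1 with MG-132 and 1.2 for active PIN1 with MG-132, with the treated values somewhat lower if blockade or synthesis is incomplete. Actin should remain even. The PIN1 difference narrows from about 50% to 30%, but persists because it was established before treatment. This would look like partial proteasomal rescue even though degradation is entirely lysosomal. To distinguish the routes, compare a selective proteasome inhibitor, such as roughly 100 nM epoxomicin, with bafilomycin A1 or E-64d. Under the stated supposition, the lysosomal inhibitors should stabilise the fragment, while epoxomicin should raise cyclin D1 with little effect on huntingtin.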